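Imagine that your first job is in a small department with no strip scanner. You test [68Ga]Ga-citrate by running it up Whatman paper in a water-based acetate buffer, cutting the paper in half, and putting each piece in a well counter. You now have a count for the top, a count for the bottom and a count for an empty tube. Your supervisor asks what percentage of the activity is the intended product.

Most of you would divide the top by the sum. But what have you assumed? You have assumed that all the free gallium stayed below the scissors. With paper and aqueous acetate, some can stop around Rf 0.2 while the rest runs to 0.95, probably as an acetate complex. That is exactly where the product goes, so no cut can put them in different tubes. Suppose a tenth of your gallium is free and half of that moves. You would report 95% for a 90% batch. I chose a half only for illustration, since the fraction is not established.

So keep your counter and change your strip to iTLC-SG. On that support, expect free gallium around 0.1 and product around 0.9.

First, make the buffer from 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Next, put a few microlitres of generator eluate and of product on separate strips, and let the solvent climb 8–10 cm. Slice these controls into narrow pieces and count them within your counter's linear range. You must see a single eluate peak near the origin, with nothing in the product zone. Not every laboratory finds the same pattern, so prove it on your bench. If it fails, try methanol/acetic acid, nine to one, on iTLC-SG with fresh controls.

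Now develop your sample the same way and cut in the gap between the control peaks, about halfway to the front. Subtract background and correct both counts to the same time. Purity is a hundred times the top divided by the sum, and you usually want more than 95%.

Finally, run another iTLC-SG strip in acid-citrate-dextrose solution A. Both free gallium and product move up, so the percentage at the origin measures only colloid. Record it without subtracting it, because your first bottom piece should already have caught it.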